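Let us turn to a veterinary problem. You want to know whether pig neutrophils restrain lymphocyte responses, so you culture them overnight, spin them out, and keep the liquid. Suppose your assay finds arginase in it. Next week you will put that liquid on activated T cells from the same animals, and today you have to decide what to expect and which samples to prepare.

Don't predict suppression yet. Human neutrophils release a small stimulant within minutes, while their arginase needs two to three days of conditioning to dominate. Overnight medium can therefore boost division with no inhibitor present. That timing rests on limited evidence, and pigs may differ, so check. Harvest at 30 minutes and 24, 48 and 72 hours, with and without 1 mM nor-NOHA throughout. Measure remaining arginine, and divide proliferation by each animal's activated medium control. The inhibited arm shows available stimulation, and the gap between arms shows arginase's contribution.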